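A researcher studying RNA splicing would naturally trust an insert published as neutral. Yet regulatory motifs are so short that such an insert can contain one by chance and suppress a splice site. A candidate that matches it is then declared inactive, although both are suppressors.

Equality with a control demonstrates inactivity only when the control is itself inactive. The following case applies that rule.

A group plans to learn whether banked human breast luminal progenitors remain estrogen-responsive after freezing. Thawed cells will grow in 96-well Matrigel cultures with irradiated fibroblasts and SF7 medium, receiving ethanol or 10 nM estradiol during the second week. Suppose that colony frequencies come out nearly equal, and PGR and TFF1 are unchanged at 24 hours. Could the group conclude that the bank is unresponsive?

The inference depends on a reference whose neutrality is untested, and two stimulated samples can agree as closely as two unstimulated ones. Estradiol corresponds to the candidate sequence, the ethanol culture to the trusted insert, and fibroblasts to its motif. Feeders can raise progenitor frequency almost twofold, probably obscuring most of the hormone's effect. A useful bank might be thrown away.

The question therefore remains open. Because laboratories obtain mixed results, the group should check whether vehicle cultures climb above their input frequency. It should test the hormone without feeders, at 50,000 progenitors per 50 µL gel, first piloting whether thawed cells persist. Responsive cultures may roughly double in frequency, and 500 nM fulvestrant should abolish that gain.

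Nor do the two flat transcripts justify rejection. Estradiol usually induces PGR, but H19 and ESR1 can rise without it. The repeat should measure PGR, GREB1, H19 and ESR1 together at 24 hours, with a possible second sample on treatment day seven.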